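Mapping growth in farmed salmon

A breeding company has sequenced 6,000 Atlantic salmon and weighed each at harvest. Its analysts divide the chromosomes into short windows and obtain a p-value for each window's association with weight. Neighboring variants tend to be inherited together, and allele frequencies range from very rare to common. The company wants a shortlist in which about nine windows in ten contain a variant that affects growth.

Validate the negative controls together with the statistic that will score them. Knockoffs are artificial genotypes that mimic real correlations but have no effects of their own. Those drawn from a hidden Markov model, even with 50 states, can yield excess false discoveries under marginal testing, whether alleles are rare or common. The likely, though unproven, reason is that they capture too little correlation with causal sites.

To validate, simulate hundreds of realistic growth traits from the actual genotypes and analyze each completely. The fraction of selected windows without a causal site, taken as zero for empty lists, should average at most 0.10. Repeat with several distance tolerances to distinguish near misses.

Sequential regression is the better starting generator. Each dosage is regressed on nearby correlated variants outside its tight linkage cluster, plus their existing knockoffs, and permuted residuals are added to the fitted values. Generate M sets jointly, usually five, and score everything by ancestry-adjusted −log10(p). A window's margin is its best score less the median of the remainder. Retain real winners at the lowest margin threshold satisfying (1 + K)/(M × max(1, R)) ≤ 0.10, where R and K count real and knockoff winners reaching it.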